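A hasty reader takes the slope of relaxation rate against concentration as the potency of an MRI contrast probe. Yet peptide-bearing probes can grow more potent when concentrated, probably because they cluster. One slope then overstates dilute potency and can reverse a ranking. In general, imposing a constant response on something variable distorts the estimate.

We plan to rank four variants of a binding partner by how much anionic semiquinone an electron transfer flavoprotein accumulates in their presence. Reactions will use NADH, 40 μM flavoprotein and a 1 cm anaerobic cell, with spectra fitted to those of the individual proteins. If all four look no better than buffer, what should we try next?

This ranking also assumes an unchanging signal per molecule. When that fails, a fit blames the difference on whichever quantity it may adjust.

| Part | MRI probe | Flavoprotein |
|---|---|---|
| Held constant | Response per molecule | Radical spectrum |
| Disturbed by | Probable clustering | Partner binding |
| Distorted | Dilute potency | Radical yield |

The match is imperfect. Probe concentration is known, so potency can be recalculated sample by sample. Here concentration is the unknown and needs independent measurement. Otherwise, any variant that weakens the signal could be wrongly discarded.

Partner binding can lower semiquinone absorbance even as more semiquinone forms, although the reason is unsettled and variants may differ. Before making new ones, titrate the flavoprotein anaerobically with dithionite to its maximum at 377 nm. Mix it with each variant, adding no further reductant, and compare with the dilution-corrected summed spectra. Then freeze reaction endpoints for all four and the buffer control, and rank them by electron paramagnetic resonance, calibrated with 5–80 μM semiquinone standards.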